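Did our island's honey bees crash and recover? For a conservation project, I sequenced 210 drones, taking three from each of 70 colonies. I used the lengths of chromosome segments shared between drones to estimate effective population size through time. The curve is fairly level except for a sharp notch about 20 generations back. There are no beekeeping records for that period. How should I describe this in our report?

Taking three drones per colony means you probably sampled brothers, who share about half their genomes through their queen. Those segments are one generation old. In programs such as IBDNe, segments younger than 1.5 generations can help produce a notch near generation 20, however good the caller. Raising the minimum length leaves these long segments in and sacrifices information about earlier times.

This explanation comes from limited malaria parasite simulations, and results vary between labs, so benchmark it for bees. Simulate a stable population with your sampling scheme, markers and recombination rate, saving the genealogies. Remove true segments below that age and any calls overlapping them in the same two drones. Fit both true and called segments with and without removal. If brothers are responsible, the notch should shrink considerably.

You cannot make that exact deletion in real bees. Approximate it by scoring pairs as total shared cM divided by map length, then thinning relatives at several limits down to about 0.25. This is unvalidated and can exaggerate recent size, so try it on the simulated drones first.

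Report a broadly level history with a possible sampling artifact. A crash remains possible but needs independent support.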